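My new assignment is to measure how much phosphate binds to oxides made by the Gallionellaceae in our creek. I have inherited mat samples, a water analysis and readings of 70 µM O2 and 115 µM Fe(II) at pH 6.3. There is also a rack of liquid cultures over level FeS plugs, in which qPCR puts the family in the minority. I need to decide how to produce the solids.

My binding data will only be useful if the right cells make the oxides. In these tubes, both sink onto FeS, where the cells get almost no oxygen. I will start again with a plain agarose floor and a slanted FeS plug, leaving a clear shelf to harvest from. The liquid will copy the creek's major ions, with air above. I will measure shelf chemistry in blanks and adjust plug size or liquid depth toward 70 µM O2 and 115 µM Fe(II), then confirm enrichment by qPCR before running isotherms.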